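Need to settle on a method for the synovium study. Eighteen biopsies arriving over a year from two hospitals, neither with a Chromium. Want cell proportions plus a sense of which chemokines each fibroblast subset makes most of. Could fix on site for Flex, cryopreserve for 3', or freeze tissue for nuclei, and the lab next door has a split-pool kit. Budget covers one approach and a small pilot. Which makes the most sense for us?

I'd cryopreserve intact tissue pieces and run 3' centrally. The deciding factor is your wish to know which chemokines each subset makes most of. Flex counts depend on the number and efficiency of each gene's probes, so they compare one gene across subsets well but rank different genes poorly. One or two of a gene's usual three probes often supply most of its counts, so equally abundant chemokines could read severalfold apart, and dividing by the number of designed probes won't fix that. The 3' assay has biases too, but gives a more defensible rough ranking, and cryopreservation is well established for synovium.

Have both hospitals put 1 to 2 mm fragments into CryoStor CS10, ideally within an hour, freeze them in a controlled-rate container at -80°C, and ship on dry ice for liquid nitrogen storage. Collect six or more fragments per patient, because synovium is patchy, and split them between two vials. Fix another piece for histology.

Thaw in batches that mix hospitals and clinical groups. Digest for about 30 minutes at 37°C with Liberase TL and DNase I, starting at 100 µg/mL each. Aim for 8,000 cells per biopsy at 30,000 to 40,000 reads per cell. Keep the timing identical, since digestion can itself induce chemokines such as CXCL1, CXCL2 and CXCL8. Proportions will be comparable between patients, but neutrophils and adipocytes will be largely lost.

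Spend the pilot on two or three specimens sent through the real freezing and shipping route, including both sites. Look for about 80% viability after cleanup, both lining and sublining fibroblasts, and little stress signature. Confirm the main chemokine findings later by in situ hybridization, or by protein assay if secretion matters.

Switch to Flex if viability is poor, or if you mainly need to know which subset expresses a given chemokine most, checking probe coverage first and per-probe counts once you have data. Nuclei are the fallback if the sites can only snap freeze, at the cost of weaker chemokine and immune cell detection. I'd skip split-pool, since it still needs dissociation before fixation and small biopsies can't spare the cell losses.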